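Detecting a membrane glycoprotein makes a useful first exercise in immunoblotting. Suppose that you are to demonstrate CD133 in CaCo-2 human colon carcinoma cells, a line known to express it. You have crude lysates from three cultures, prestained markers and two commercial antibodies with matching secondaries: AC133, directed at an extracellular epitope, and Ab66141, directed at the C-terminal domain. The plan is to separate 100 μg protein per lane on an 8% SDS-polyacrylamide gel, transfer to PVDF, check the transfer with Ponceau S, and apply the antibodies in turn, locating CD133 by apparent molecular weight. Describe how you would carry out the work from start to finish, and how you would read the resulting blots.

Expect a band near 120 kDa in all three lysates, and read it as CD133. Denature the samples in SDS buffer, run them beside the markers, transfer to methanol-wetted PVDF and confirm with Ponceau S. Block, incubate with AC133, wash, add its secondary, wash again and image. Strip, check that no signal remains, reblock and repeat with Ab66141.

Glycosylation makes the roughly 97 kDa polypeptide run higher and somewhat broadly, and Ab66141 may also reveal a smaller, immature form. Could the main band be a cross-reacting protein? It would need the right size and recognition by antibodies against two separate regions, which is very unlikely. In a known expressing line, matching bands identify CD133.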